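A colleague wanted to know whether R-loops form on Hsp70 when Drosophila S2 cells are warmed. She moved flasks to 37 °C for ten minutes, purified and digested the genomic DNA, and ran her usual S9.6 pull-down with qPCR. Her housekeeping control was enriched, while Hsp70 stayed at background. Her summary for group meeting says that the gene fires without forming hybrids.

That conclusion is premature. Hybrids on a freshly activated gene can escape S9.6 detection, probably by falling apart during unfixed extraction, and the housekeeping control vouches only for its own locus. She should express tagged RNase H1, add formaldehyde while the cells are still warm, and immunoprecipitate the tag from sheared chromatin (R-ChIP). Hsp70 recovery should exceed that in unheated cells, in heated empty-vector cells and at an intergenic site. Enzyme binding is indirect evidence, and the advantage rests on limited yeast work, so she should run both assays side by side.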